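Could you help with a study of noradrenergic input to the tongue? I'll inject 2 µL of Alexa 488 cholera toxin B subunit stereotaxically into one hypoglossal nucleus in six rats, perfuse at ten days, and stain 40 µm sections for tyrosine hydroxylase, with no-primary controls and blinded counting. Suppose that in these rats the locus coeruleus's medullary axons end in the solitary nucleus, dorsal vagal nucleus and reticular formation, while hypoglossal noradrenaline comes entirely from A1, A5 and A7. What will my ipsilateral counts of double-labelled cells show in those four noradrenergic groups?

The counts represent hypoglossal input only if tracer uptake stays within that nucleus. A 2 µL injection equals a sphere about 1.6 mm across before any diffusion, whereas the rat hypoglossal nucleus is well under a millimetre wide. The dorsal vagal nucleus lies directly above it, the solitary nucleus just beyond, and the reticular formation alongside. Substantial spread into all three is therefore expected, and those are precisely where the locus coeruleus axons end.

This error will not cancel across six rats, because each receives the same oversized injection. No-primary controls and blinding cannot detect it either, since the cells will truly contain both tracer and tyrosine hydroxylase.

Ipsilateral counts will most likely show double-labelled cells in all four groups, including the locus coeruleus, despite its having no hypoglossal projection. A1, A5 and A7 will be labelled through their real projections, but their counts will also include cells supplying neighbouring tissue, making the proportions unreliable.

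The remedy is to inject roughly 10–30 nL through a fine glass pipette, or use iontophoresis, and count only animals with deposits confined to the nucleus. Deliberate injections into adjacent structures provide the comparison. With confined deposits, locus coeruleus labelling should approach zero while the other three groups remain labelled.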